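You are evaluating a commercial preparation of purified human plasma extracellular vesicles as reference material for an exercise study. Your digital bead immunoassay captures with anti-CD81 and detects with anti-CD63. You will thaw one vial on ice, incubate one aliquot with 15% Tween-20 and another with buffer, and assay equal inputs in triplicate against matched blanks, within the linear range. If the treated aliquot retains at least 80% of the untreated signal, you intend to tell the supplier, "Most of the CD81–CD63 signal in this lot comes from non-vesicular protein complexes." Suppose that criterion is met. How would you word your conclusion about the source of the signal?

The reasoning behind a detergent control has two steps. The detergent is supposed to destroy vesicles, and their destruction is supposed to separate CD81 from CD63, so that captured material no longer binds the detector. Surviving signal points to non-vesicular material only if both steps actually happened, and this experiment measures neither independently.

It is easy to trust the first step because 15% sounds overwhelming. It is certainly far above the concentration at which Tween-20 forms micelles, and it may disrupt some vesicles. But the kind of detergent matters as well as the amount. Tween-20 is mild, with a bulky head group, and is poor at dissolving tightly packed membranes rich in cholesterol and sphingolipids. Extracellular vesicles often have just such membranes, so their survival is physically credible.

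The second step is also uncertain. CD81 and CD63 are tetraspanins, proteins that cluster with one another in membrane patches that can withstand mild detergents. A broken vesicle could leave a fragment carrying both. Because a digital assay counts positive beads, that fragment can register just as the whole vesicle would have done. An excellent vesicle preparation could therefore meet your 80% criterion.

Your other controls are sound, but answer different questions. Matched blanks account for background from the detergent, the linear range prevents saturation from hiding a loss, and triplicates show precision. Splitting one vial gives both aliquots the same thawing history. All of these could look perfect while the membranes remained intact.

I would write: “At least 80% of the CD81–CD63 signal persisted after treatment with 15% Tween-20. Because vesicles or membrane fragments may survive this treatment, the result does not establish whether the signal is vesicular or non-vesicular.” Do not send the original sentence. Incomplete disruption is a risk rather than a finding, but I am very sure these data cannot support the stronger claim.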